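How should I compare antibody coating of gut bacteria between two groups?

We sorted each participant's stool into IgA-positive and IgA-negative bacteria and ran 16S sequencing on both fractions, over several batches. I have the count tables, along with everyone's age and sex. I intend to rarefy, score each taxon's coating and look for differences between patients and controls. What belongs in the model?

Include each participant's raw sequencing imbalance as a covariate. Before rarefying, calculate rel_depth = log2(IgA+ reads / IgA− reads) and plot it by group and batch.

Coating scores can track this ratio even after both libraries are cut to the same size, creating or hiding a group difference. One possible reason is that denoising removes more rare variants from the shallower library, and subsampling cannot bring them back. The cause and typical size are unsettled, so test for it in your data.

Rarefy, drop sparse taxa within batches, and calculate index = −(log pos − log neg) / (log pos + log neg), where pos and neg are relative abundances plus a pseudocount. Run PERMANOVA on Euclidean distances between index profiles, testing rel_depth and batch first, then group with permutations within batches. For each taxon, fit:

index ~ group + rel_depth + batch + age + sex

Control the false discovery rate and bootstrap the hits. Report estimates with and without rel_depth, and distrust those that adjustment erases. If patients and controls barely overlap in rel_depth, resequence or describe the comparison as confounded.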